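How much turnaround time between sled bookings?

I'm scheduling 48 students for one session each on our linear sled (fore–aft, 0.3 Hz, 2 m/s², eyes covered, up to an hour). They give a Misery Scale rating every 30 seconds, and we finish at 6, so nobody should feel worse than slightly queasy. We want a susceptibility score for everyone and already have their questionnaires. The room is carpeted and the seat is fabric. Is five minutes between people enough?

Not with that endpoint, because you should expect to be cleaning up. Mild nausea can become retching or vomiting within 30 seconds, sometimes in a person whose ratings had gone flat. The numbers between 6 and 10 promise you no reaction time.

1. Decide whether you can accept vomiting. If you can't, end the run as soon as you hear 5 or above, or 4 if prevention matters more than data. Neither cutoff has been validated, so keep bags handy.

2. Tell students to call out every change. The entire climb can happen between two prompts.

3. If you keep 6, multiply headcount by risk. Nearly everyone will get there at your intensity, and a rough single-session planning range for retching or vomiting is 6–25%. That makes 3 to 12 of your 48. Base consent, seat covers and cleaning slots on 12.

4. Never let a comforting curve prolong a run. The usual models with fast and slow accumulation always level off, so they cannot foresee a surge. Fit MISC = a·t^b to each student's ratings against time t. If b exceeds 1, symptoms are accelerating and those forecasts are at their worst. A smaller b is no clearance to continue.

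5. Get susceptibility from the early ratings. For steady climbers, divide the final score by exposure time. Accumulation model fits that run up to MISC 3 may tell you more than your questionnaire, though that needs independent confirmation. Fits ending at 2 are too short to help.

6. Try the rule in a pilot and keep logging after the sled stops. Tally events by person and by session, and lower the cutoff if needed. With none in n people, the risk could still be about 3/n, or 25% for twelve.

These rates rest on limited evidence, mainly from young men prone to sickness, so your own tally matters.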